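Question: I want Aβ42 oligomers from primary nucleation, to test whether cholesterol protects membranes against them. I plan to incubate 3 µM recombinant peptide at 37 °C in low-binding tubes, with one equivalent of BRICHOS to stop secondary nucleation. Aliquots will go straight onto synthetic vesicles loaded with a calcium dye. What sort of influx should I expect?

Best answer: You are identifying a product by its survival of a single treatment. Whenever a treatment changes two things that affect the measurement, the remainder isn't what its label suggests. In Arabidopsis petals, repeated iodide doses meant to remove hydrogen peroxide also appear to raise superoxide, for unknown reasons, so the result can't be read as peroxide loss alone.

Your additive has a second effect too, which is to neutralise certain oligomers after they form. Expect mostly weak influx, from which you might wrongly conclude that primary oligomers barely harm membranes.

In fact, the strongly permeabilising population is mainly primary, yet equimolar BRICHOS abolishes its activity, which blocking fibril surfaces can't explain. The weak population that lingers is the secondary product. Leave out the chaperone, collect in the late lag phase, and classify events by ions admitted. Before comparing membranes, confirm that the strong class rises ahead of fibril mass, becomes scarce with 2% seeds, and survives an unrelated secondary-nucleation inhibitor.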